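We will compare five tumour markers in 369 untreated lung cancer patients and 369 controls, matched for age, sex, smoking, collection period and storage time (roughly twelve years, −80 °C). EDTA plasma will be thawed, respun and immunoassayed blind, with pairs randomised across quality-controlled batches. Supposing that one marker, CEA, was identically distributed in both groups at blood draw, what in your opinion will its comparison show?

Let's follow a CEA molecule from the vein. It first waits in EDTA blood, where it is fairly safe: it is a robust, heavily glycosylated protein, and blood cells hold no meaningful store of it to leak during a delay. It then spends twelve years frozen at −80 °C, where degradation is very slow. After thawing, it stays dissolved while we spin out debris, and should reach the antibodies with its epitopes largely intact.

Could its journey differ according to whose blood it came from? Storage might cost us a little signal, but cases and controls are matched for storage time and collection period. EDTA might shift the reading on some platforms, but both groups have the same anticoagulant. Batches can drift, but we randomise pairs across them, so drift adds a little noise without favouring either group. To create a difference, we would need a loss or gain tied to case status, and nothing here suggests one.

We should therefore see overlapping CEA distributions, with a case-to-control ratio near 1 and an area under the ROC curve near 0.5, give or take roughly 0.04. The comparison should correctly show no difference beyond sampling variation.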